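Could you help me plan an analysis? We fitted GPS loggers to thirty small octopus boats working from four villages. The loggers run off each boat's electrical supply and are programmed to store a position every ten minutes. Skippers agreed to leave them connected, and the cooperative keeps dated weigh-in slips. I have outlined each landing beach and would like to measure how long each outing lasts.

First, search the recording gaps for landings. Loggers can lose power near shore, so your outlines may join separate outings, and marking gaps won't separate them.

Deduct from each gap the journey to the beach and back out, calculated as both distances summed and divided by cruising speed. Accept a landing when the boat was homebound, resumes seaward, and had time left to unload. Calibrate this village by village on known outings, and verify against weigh-in slips. Put arrival at the last fix plus travel time, and departure at the next fix minus travel time.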